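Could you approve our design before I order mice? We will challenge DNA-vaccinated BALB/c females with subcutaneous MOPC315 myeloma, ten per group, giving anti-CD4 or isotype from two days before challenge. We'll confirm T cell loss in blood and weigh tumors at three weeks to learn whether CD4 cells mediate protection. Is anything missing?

Yes. Your controls show that the intended cells disappear, but not what else the reagent recognizes. Labels considered exclusive often turn up on other material in a new setting, whose properties are then misassigned. When brain astrocytes are sorted by the marker ACSA-2, for example, dimly stained events bring in neuronal and vascular RNA, possibly because astrocyte membrane clings to other material.

Your unexamined material is the graft. MOPC315 is reported to carry CD4, and anti-CD4 can reduce its growth, probably directly, although removing regulatory T cells might also do that. Tumors could stay small despite weakened immunity, and you would wrongly dismiss CD4 cells.

Being a myeloma does not put a tumor beyond a depleting antibody's reach. Before ordering, stain the challenge cells with your depleting clone, including a viability dye, Fc block, isotype and positive-control splenocytes. Check tumor from a few untreated mice too. If either stains, knock CD4 out of the line. Use that derivative once you have confirmed that it grows normally, remains controlled by the vaccine and shows no direct response to the antibody.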